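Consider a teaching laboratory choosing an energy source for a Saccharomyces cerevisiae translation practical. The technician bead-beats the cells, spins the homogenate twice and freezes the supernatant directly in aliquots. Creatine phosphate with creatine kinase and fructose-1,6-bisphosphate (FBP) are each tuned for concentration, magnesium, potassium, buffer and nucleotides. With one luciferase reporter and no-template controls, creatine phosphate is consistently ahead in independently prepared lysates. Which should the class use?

Most people would simply take the source with the higher yield, and here that is correct.

Such a ranking can mislead when the lysate has been gel-filtered or dialysed. These treatments probably strip out small molecules needed for glycolysis, handicapping FBP while sparing the self-contained creatine system. The remedy then is to prepare lysate again without desalting, which in Pichia can take FBP from second place to around twice its rival's yield. Replacing NAD and phosphate appears not to do the same job, and NAD supplements can reduce synthesis in crude material.

This technician's supernatant, however, went straight from the centrifuge to the freezer. Its small molecules were never removed, so FBP has already had a fair chance. Both sources were also tuned separately and judged with the same reporter. Nor is the outcome suspicious, because the Pichia advantage rests on limited evidence and has not been shown in Saccharomyces.

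The technician should therefore subtract the no-template background, record the mean yield for each lysate, and adopt creatine phosphate with creatine kinase at its tuned concentrations.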